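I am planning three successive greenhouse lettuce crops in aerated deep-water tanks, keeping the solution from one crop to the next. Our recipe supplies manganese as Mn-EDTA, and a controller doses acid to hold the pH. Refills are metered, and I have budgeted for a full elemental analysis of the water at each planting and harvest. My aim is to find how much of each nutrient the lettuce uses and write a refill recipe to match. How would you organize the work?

The usual first move is to count everything that leaves the water as uptake. For most elements, that comes within about 10%. For manganese, it can be too high by twofold or more, because anywhere from none to over half of the depleted amount may not be in the plants. Chelation, a steady pH of 5.8 and good balances for other nutrients do not rule this out. Add tissue analysis to your budget and proceed as follows.

1. Analyze the fresh solution, since it may differ from the recipe. Total each element supplied in the initial fill, refills and pH-control additions.
2. At harvest, dry, weigh and analyze young leaves, mature leaves and roots separately. Mature leaves can be several times richer in manganese than young ones, and you cannot assume that roots hold whatever is missing.
3. Calculate uptake by summing dry mass times concentration over those tissues. This is the figure to report.
4. For several elements in each crop, calculate recovery = (uptake + final solution concentration × final volume) / total input.
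5. If most elements recover 90 to 110% and manganese falls short, report its gap as unaccounted for. Precipitation and microbial oxidation are possible but unconfirmed causes, and analyzing an acid rinse of the tank may help locate it. If all elements deviate together, check volumes and drying. If one exceeds 110%, look for an excess in the fresh solution.
6. Set each refill concentration (mg/L) to the target whole-plant concentration (mg/g) times dry mass produced per liter transpired, about 3 g/L for greenhouse lettuce at ambient carbon dioxide.
7. Cut back elements that build up across crops. Increase manganese only if tissue shows a need, since plants can have enough even when none is detectable in the final water.

For any crop without tissue data, label manganese depletion an upper bound and apply no correction factor. Repeat the budget if you change the system or growing conditions.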